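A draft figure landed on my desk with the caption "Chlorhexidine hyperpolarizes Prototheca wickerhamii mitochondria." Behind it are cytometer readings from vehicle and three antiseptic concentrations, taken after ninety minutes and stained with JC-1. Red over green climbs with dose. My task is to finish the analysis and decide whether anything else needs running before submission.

The caption depends on a tube nobody ran: cells deliberately depolarized with CCCP. In P. wickerhamii, that control can move JC-1 toward apparent hyperpolarization. How widely this happens is unknown, and a tidy dose response cannot exclude it.

So the priority is a repeat with a CCCP titration, vehicle and chlorhexidine in one staining session. After removing background measured in matching dye-free cells, I'll examine red and green individually and express every red/green ratio as a fold change over its own vehicle.

Should CCCP clearly lower the ratio, the caption becomes plausible, though I'd still need agreement from another potential probe with a working uncoupler control. Should it do nothing, I can assign no direction. Should it raise the ratio, my caption becomes: "Chlorhexidine and CCCP both increased the JC-1 ratio. This may reflect mitochondrial perturbation but does not establish a change in potential or its direction." I couldn't substitute "depolarizes," because the signal may reflect dye handling.

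Chlorhexidine also damages membranes, which could alter staining, so I'll test parallel aliquots with propidium iodide at ninety minutes for every dose.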